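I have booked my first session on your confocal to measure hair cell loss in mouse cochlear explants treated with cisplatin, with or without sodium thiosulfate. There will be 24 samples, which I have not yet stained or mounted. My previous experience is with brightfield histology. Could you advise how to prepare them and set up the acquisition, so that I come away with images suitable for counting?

I would stain whole mounts for myosin VIIa, actin and nuclei, then collect 40x z-stacks at matched positions along each cochlea. Bring just a control and a cisplatin sample to the first session, ideally spares, and allow roughly 20 to 30 minutes per explant in later bookings.

1. Fix in 4% paraformaldehyde for 20 to 30 minutes at room temperature and wash in PBS. Keep explants on their culture support, without embedding or dehydration.

2. Block for an hour in 5% normal goat serum with 0.3% Triton X-100. Incubate overnight at 4°C in rabbit anti-myosin VIIa, starting at 1:500.

3. Wash three times for 10 minutes, then add Alexa Fluor 568 goat anti-rabbit at 1:500, phalloidin 488 and DAPI for two hours in the dark. Wash again.

4. Mount in antifade with hair cells facing a #1.5 coverslip, using a thin spacer to prevent crushing. Let setting mountants cure for 24 hours, and store slides cold and dark.

5. Take a 10x overview, then choose apical, middle and basal fields by position, for example 25%, 50% and 75% of the length. Choosing by appearance biases the counts.

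6. At 40x, start with 1024 by 1024 pixels, a 1 Airy unit pinhole, twofold averaging and sequential channels. Use 1 µm steps from above the bundles to below the hair cell nuclei, usually 20 to 40 µm. The full depth matters because, in neonatal explants, cisplatin can leave a few bundles with no cell body beneath, which look like survivors from the surface. A good 20x objective is a faster alternative for counting the entire length.

7. Set laser power and gain just below saturation on the control, confirm that damaged cells remain visible, and keep those settings.

Save the raw stacks with their scale information. In Fiji, count myosin-positive cells with intact nuclei per 100 µm, separating inner and outer hair cells. Scroll through the slices, because projections can merge cells with debris or place a bundle over a neighbor's body. In every group, score bundles without bodies as lost, and tally bodies without bundles separately from intact cells.

Have a colleague code the slides, and mix treatment groups across staining batches and sessions so that daily variation cannot resemble thiosulfate protection.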